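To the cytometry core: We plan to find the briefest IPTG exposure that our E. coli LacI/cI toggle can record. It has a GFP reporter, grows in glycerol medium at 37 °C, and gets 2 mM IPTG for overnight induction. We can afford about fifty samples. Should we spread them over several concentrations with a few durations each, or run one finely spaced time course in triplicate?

Reply: Your time course would take an input strength from an easy task and let it decide a harder one. Whatever falls below threshold then reads as nothing, however capable the system is. People counting tumour cells in blood meet this pattern when a stain validated on cells rich in a marker misses most cells that carry little of it.

Overnight induction is your easy case, and brief pulses are the ones you could miss. Fine spacing could give you a precise minimum that is severalfold too long. In this kind of toggle, 10 mM can record about 30 minutes where 2 mM needs hours, probably because it inactivates the repressor sooner and more fully.

Please take the first option. Cross 2, 5, 10 and 20 mM with 15, 30 and 60 minutes, plus overnight, and check growth at the high doses. Wash twice and allow several doublings before bringing us the cells. Include uninduced cells for gating and a pulsed construct lacking the feedback repressor, which should end up off. We will give you the switched fractions, so that you can state a minimum for each concentration.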